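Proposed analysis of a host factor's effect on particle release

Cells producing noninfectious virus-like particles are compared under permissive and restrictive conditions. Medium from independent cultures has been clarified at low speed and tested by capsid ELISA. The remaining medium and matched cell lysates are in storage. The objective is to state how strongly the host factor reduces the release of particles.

The primary outcome will be the ratio of pelleted capsid antigen. An ELISA detects free capsid as well as particles, and a factor that tethers particles may let free antigen escape. Most antigen in restricted medium may then be non-pelletable, so a difference of five- to eightfold could correspond to some twenty- to fortyfold in particles. Neither reproducible readings nor equal Gag expression rules this out. The evidence is limited and differs between laboratories, so we will measure the gap here and borrow no correction factor.

1. Reserve an input aliquot of every clarified sample. Centrifuge equal volumes of the rest at 23,000 g for three hours, or ultracentrifuge through 20% sucrose to reduce soluble carryover.
2. Assay input, pellet and remaining supernatant. Multiply concentrations by the corresponding volumes, and verify that the two fractions account for the antigen loaded. Losing a small pellet would exaggerate restriction.
3. Calculate f = pellet antigen / input antigen for each condition.
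4. Report the permissive-to-restricted pellet ratio, accounting for cellular Gag. It relates to the original readings as follows: pellet ratio = unfractionated ratio × f(permissive) / f(restricted). Similar values of f will justify using the unfractionated ratio.
5. Immunoblot serial dilutions of the permissive pellet to find the dilution whose capsid band matches the restricted pellet. Compare Gag processing, because many ELISAs detect the uncleaved precursor poorly.

If samples cannot be fractionated, we will report the fold change in supernatant antigen as a probable lower bound on a particle effect that may be several times larger. We will not convert it to a percentage of particles retained.

Pellet antigen will be taken to reflect particle number only if Gag content per particle is comparable. Where the permissive condition relies on an antagonist, conclusions will cover only the restriction that it relieves.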